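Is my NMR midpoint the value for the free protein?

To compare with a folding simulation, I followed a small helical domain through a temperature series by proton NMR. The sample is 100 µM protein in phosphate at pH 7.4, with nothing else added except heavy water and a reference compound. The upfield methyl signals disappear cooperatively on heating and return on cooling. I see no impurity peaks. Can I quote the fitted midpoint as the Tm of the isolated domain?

Best answer: For now, call it "as purified". Zinc produces no proton peaks and no paramagnetic broadening, yet it can cling to surface side chains of an otherwise ordinary protein and delay unfolding. Reversibility doesn't exclude it, and your simulation presumably contains none.

Make two samples from one stock. Leave one alone, and swirl the other for an hour with 50 mg/mL Chelex that has been rinsed to a constant pH 7.4. Give the buffer, heavy water and any future ligand their own resin treatment. Separate off the beads using metal-free plastic, readjust pH and concentration, and use acid-cleaned NMR tubes.

Collect three series per condition on an identical heating schedule, then subtract the treated midpoint from the untreated one. A gap well outside your repeatability suggests metal. To be convinced, you want the same lower midpoint with 1 mM EDTA, no additional drop on retreatment, and a rise with 100 µM zinc, which is one equivalent.

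Quote the treated midpoint and explain its preparation. You may find no gap, as little is known about how widespread this effect is.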